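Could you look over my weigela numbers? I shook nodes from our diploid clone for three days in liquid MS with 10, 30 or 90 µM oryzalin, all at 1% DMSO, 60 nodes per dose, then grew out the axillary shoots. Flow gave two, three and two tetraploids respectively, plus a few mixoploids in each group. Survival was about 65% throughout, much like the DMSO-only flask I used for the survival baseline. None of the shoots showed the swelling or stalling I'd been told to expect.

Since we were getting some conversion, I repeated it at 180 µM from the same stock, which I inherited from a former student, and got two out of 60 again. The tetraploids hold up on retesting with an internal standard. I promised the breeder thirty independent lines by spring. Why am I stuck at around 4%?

Your oryzalin is probably doing little or nothing, most likely because the stock is degraded, precipitated or weaker than labelled. An 18-fold dose range should change something, yet conversion is flat, and your first trial showed no swelling, stalling or extra deaths.

The tetraploids are real, but shaking nodes in medium with solvent can give a few without any drug, possibly through stress. They could also come from tetraploid sectors already in the clone. Run flow on the source cultures and as many DMSO-only shoots as you still have. Finding tetraploids or mixoploids there would point to 4% being your background rate, though a few clean shoots won't rule it out.

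Buy fresh powder and make a 20 mM stock (6.9 mg/mL in DMSO), freezing aliquots in the dark. Add it to cooled medium after autoclaving. Compare 0, 10, 30 and 90 µM with the old stock at 90 µM, keeping three days, 1% DMSO and 60 nodes each. Run flow on every group, and credit the drug only with yield above the control. For a quicker check, germinate cress on 10 µM of each stock beside a DMSO control. Active oryzalin gives stubby, swollen roots within three days.

If fresh stock affects cress but not weigela, suspect poor uptake or resting buds, and preculture nodes for five to seven days. Colchicine at 0.05 to 0.1% for 24 hours is the fallback.

Keep your nine tetraploids, but don't count them as independent until the source tests clean. At 15% conversion, thirty lines would take 200 nodes, so start multiplying verified diploid shoots now.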